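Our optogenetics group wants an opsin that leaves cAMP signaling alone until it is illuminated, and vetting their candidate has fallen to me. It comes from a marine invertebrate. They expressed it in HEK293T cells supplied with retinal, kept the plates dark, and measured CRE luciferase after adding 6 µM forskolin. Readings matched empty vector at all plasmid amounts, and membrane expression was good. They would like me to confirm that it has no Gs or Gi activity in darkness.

A CRE reading arises from everything acting on adenylyl cyclase at once. Forskolin and Gs stimulate it, while Gi inhibits it. A flat line could therefore come from a quiet opsin or from one activating both proteins, with extra plasmid feeding both sides. Spare reporter range cannot distinguish these, and a balance here might vanish in another cell type. Changing the background and isolating the pathways will tell me most. I will keep the cells dark and retinal constant.

1. I will run a forskolin dose-response in each cell line to locate submaximal and high concentrations.

2. I will titrate the opsin at zero and at those two levels, provisionally 5 and 50 µM. My measure is fold response = opsin luminescence / empty-vector luminescence, matched for line, total DNA and treatment. Gs tends to dominate at low background and Gi at high, so a change of direction would suggest both.

3. I will apply pertussis toxin at submaximal forskolin. Movement upward supports Gi/o, and a rise beyond treated vector that grows with DNA points to Gs. This leaves Gz intact.

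4. I will compare Gαs/olf knockout cells with their parental line. Stimulation that disappears supports Gs, and suppression that appears supports Gi. The knockout may lose most of its forskolin response. If so, I will restore the window with C-terminally truncated Gαs, which supports cyclase but cannot couple to receptors.

5. I will verify both interventions using known constitutive Gs and Gi receptors, then check coupling with a G-protein dissociation BRET sensor, where activation lowers the acceptor/donor ratio. Donor light might itself excite an opsin, so that result needs caution.

Nobody has established how often such cancellation occurs. If all conditions are flat and the controls work, I will report no detectable Gs or Gi activity in darkness. That will not cover Gq, G12/13, light responses or native tissue.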